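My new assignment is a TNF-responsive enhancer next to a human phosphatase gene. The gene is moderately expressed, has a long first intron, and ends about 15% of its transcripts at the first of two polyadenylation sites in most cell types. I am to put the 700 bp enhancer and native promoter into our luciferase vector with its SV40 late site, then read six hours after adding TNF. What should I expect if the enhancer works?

Light comes at the end of a chain of events, and one link in my chain is borrowed and unusually strong. A borrowed link that already runs at its limit cannot respond to regulation, even if the natural one does.

SV40 cleaves nearly everything that reaches it, while this gene's first site looks weak. So I expect a rise if the enhancer drives transcription, but a flat or even lower signal if it works on cleavage. I could easily misread the latter as a dead element.

Enhancers really can make more finished mRNA from the same amount of transcription, by getting a weak site used more often. To see that, I need two more plasmids, with and without the enhancer, where about 100 bp around the proximal site wholly replaces SV40. I'll divide the enhancer's fold effect in that pair by its fold effect in the SV40 pair. Two- to fivefold would be plausible if processing responds. I'll report the proximal pair's own fold change too, since a drop with SV40 alone would inflate the quotient. Afterwards I'll delete the enhancer and follow both isoforms and total mRNA by northern blot, with and without TNF.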